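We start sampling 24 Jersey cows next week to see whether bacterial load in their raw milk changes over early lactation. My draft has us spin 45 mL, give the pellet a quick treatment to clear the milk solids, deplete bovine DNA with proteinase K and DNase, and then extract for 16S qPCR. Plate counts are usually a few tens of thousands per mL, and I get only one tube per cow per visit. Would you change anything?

Yes, I would add EDTA while the milk is still whole. Give each 45 mL tube 3 mL of 0.5 M EDTA (pH 8.0) plus 2 mL TE, mix, and then spin at 13,000 × g for 20 minutes at 4 °C. This prevents a clotted casein pellet. Briefly chelating the pellet afterward seems just as good, but expect Ct values almost two cycles later, meaning three- to fourfold less signal. That estimate has narrow support, so check it on split aliquots of spare milk, and keep the order fixed across visits.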